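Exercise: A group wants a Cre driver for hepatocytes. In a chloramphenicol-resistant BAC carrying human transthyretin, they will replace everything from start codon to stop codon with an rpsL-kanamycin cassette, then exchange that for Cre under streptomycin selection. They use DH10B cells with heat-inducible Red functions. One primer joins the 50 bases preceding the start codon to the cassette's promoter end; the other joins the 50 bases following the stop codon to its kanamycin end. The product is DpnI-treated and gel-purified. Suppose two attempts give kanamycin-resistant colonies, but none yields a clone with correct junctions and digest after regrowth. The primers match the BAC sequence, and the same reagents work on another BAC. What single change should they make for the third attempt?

Kanamycin-resistant colonies appear twice, yet nothing correct survives regrowth. Since the same reagents work on another BAC, I suspect something about this locus, or about what the intended recombinant does to its host.

Surviving template could give false colonies, but DpnI treatment, gel purification and the successful comparison make that a weak explanation. The comparison also argues against poor Red induction. The heat pulse permits recombination between human repeats as well, which could spoil some digests, but I wouldn't expect it to spoil every clone. Fifty matching bases normally suffice, even for deleting several kilobases, so longer arms are not my first choice. Streptomycin hasn't been applied yet, so counterselection cannot be responsible.

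That leaves the cassette, which is also an active bacterial transcription unit. As designed, it points the same way as transthyretin. Its promoter can drive transcription beyond the kanamycin gene into human downstream sequence, where a chance product might be harmful. Conversely, any accidental bacterial promoter in the human upstream DNA would read directly into rpsL. That gene encodes a ribosomal protein, and excess production could burden the cell even without streptomycin.

Either effect would be specific to this insertion site. Correct recombinants would grow poorly, while kanamycin would preserve rearranged or misplaced versions that retained resistance. That fits failure after regrowth, although the observations don't demonstrate toxicity or identify which flank is responsible.

Turning the cassette around changes both relationships at once. It also costs nothing in the final driver, because the whole cassette is removed when Cre goes in.

I would reverse the cassette for the third attempt, joining the upstream homology arm to its kanamycin end and the downstream arm to its promoter end, with everything else unchanged. They should verify both junctions and the digest after regrowth, as before. I am moderately confident that this will work, and less sure of the exact mechanism.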